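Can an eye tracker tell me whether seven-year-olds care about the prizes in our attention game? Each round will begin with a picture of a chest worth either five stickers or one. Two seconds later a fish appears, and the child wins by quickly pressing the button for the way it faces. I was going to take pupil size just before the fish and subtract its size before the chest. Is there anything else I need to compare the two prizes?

Each trace will combine a light response to the chest, slow drift, any dilation as the child gets ready, and finally a response to the fish. Your subtraction gives the net change over the wait, which can be equal for two traces that are climbing at different speeds at the end.

In adults on a predictably timed Stroop task, that subtraction misses a real effect: larger rewards for good performance steepen dilation around the target. Whether children playing your game behave likewise is an open question, so calculate both measures.

Average each child's rounds by prize, fit a straight line from −700 to +300 ms around the fish's appearance, and compare the two slopes within children. Make the chests equally bright and use the same fish for both prizes. Then cut the window at 0 ms to see whether any difference comes before the fish.

In the adult task, size just after onset also works against the final 500 ms before the target, so rate itself may not be essential.

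For your game, report size and slope, and don't judge the stickers ineffective from size alone.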